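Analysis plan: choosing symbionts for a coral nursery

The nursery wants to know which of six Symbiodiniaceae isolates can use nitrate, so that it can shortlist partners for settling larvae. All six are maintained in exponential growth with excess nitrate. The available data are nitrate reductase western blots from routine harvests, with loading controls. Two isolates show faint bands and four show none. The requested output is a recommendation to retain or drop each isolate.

No isolate will be dropped on these blots, because cells assimilating nitrate steadily can lack a visible band. We will first deprive three cultures per isolate of nitrogen for four days, then supply 500 μM nitrate in the light without ammonium. Samples taken at zero, three and six hours will be scored as background-corrected nitrate reductase signal divided by cytochrome f signal. Because this timing rests on few strains, we will pilot it for each isolate, seeking a low baseline and a repeatable rise. Final recommendations will require isotope evidence of assimilation, since blots also detect inactive enzyme.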